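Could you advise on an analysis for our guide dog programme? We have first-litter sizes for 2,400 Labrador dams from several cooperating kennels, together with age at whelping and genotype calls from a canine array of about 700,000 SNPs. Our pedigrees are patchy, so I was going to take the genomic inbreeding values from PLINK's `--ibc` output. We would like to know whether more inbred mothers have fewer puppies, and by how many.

Using Fhat3 from `--ibc` is customary, but it can understate the loss. It scores homozygosity at common markers, some of it coincidental and uninformative about rare harmful recessives. Unbroken homozygous stretches mark shared descent and so cover those alleles. Their genome fraction is called F_ROH. Should Fhat3 have twice its variance, expect about half the slope.

Here is what I suggest.

1. Filter autosomal calls to minor allele frequency of at least 5% and missingness of at most 3%, without pruning or imputation.
2. Find stretches with `--homozyg --homozyg-kb 1500 --homozyg-snp 50`. These are human settings, so revalidate them for dogs, varying the minimum length and checking dams with reliable pedigrees.
3. Divide each dam's summed length by the canine autosomal length.
4. Regress litter size on this fraction, with age, kennel, ten principal components and a kinship term. One tenth of the slope is the change in puppies per ten percentage points of inbreeding.

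Not every group finds F_ROH superior, so add Fhat3 to the model and see which predictor holds up.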